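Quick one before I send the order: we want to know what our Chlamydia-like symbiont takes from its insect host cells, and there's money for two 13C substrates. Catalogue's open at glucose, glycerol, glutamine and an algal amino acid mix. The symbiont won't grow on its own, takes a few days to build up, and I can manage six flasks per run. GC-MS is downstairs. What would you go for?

I'd order glucose and the algal amino acid mix, both uniformly 13C-labelled. Chlamydiae generally import glucose 6-phosphate and many amino acids, so that pair covers the likeliest routes. Glutamine is the better second choice if your question is specifically about the TCA cycle, since hydrolysed algal mixes usually lack it. I'd pick glycerol only if the genome points to its use.

For the first run:

1. Give each tracer two infected flasks and one uninfected flask. Repeat for three independent runs, and use spare unlabelled culture for natural abundance.
2. Let the symbiont build up, then label for about 24 hours. Replace the glucose at its usual concentration, or add the mix at around 1 to 2 g/L. Reduce unlabelled amino acids and yeastolate as far as the cells tolerate, because rich insect media swamp tracers.
3. Wash cold, break the host cells gently and separate the symbionts by differential centrifugation. Keep the host fraction, and process uninfected cells identically to gauge carryover.
4. Hydrolyse in 6 M HCl at 105 °C overnight and run the amino acids as TBDMS derivatives.

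Matching host and symbiont patterns suggest uptake, while distinct ones suggest bacterial synthesis. Look for diaminopimelate too, since the host can't make it.

A gram of each should get you started, but check that against your medium volumes, and add glucose-free medium to the same order.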